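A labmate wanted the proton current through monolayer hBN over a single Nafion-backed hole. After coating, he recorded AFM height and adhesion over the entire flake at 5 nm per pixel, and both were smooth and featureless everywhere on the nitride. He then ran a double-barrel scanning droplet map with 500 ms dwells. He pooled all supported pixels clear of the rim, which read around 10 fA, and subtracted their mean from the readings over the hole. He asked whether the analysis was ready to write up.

His choice of blank is sound. Pooling supported pixels goes wrong when a wrinkle leaves a cavity running to a polymer-backed hole. Protons can then cross the crystal over solid substrate and move along that cavity, probably through water, so real signal enters the background. His AFM maps rule this out. They were taken after coating, cover the whole flake, and are fine enough to show ridges tens of nanometres wide. With no ridges on the support, the ordinary analysis applies, and the write-up should set out these steps.

1. State how the flake was confirmed to be a monolayer at the hole, since proton current falls steeply with added layers.
2. Use the mean of the closing 100 ms of each dwell, so that the landing transient is not counted as transport.
3. Compare the current between the barrels over the hole and over the support. Similar values show that the quiet pixels were properly wetted. Remove any failed contacts.
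4. Pool the supported pixels as he did, leaving at least a meniscus width around the rim. A droplet there can overlap the hole, and the strained rim can itself be active. His level of around 10 fA is the expected noise floor.
5. Subtract that mean from each pixel over the hole, and quote the standard deviation of the blank as the noise.
6. Show log current histograms for the support, the rim and the interior separately, splitting off any wrinkled area within the hole. A bright rim need not mean damage, because strain appears to ease proton crossing.
7. Include the usual controls. Bare Nafion should give far larger currents, and thick hBN should give nothing detectable.

Provided those routine checks pass, he can report the subtraction as it stands, with no further imaging or masking of the support.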